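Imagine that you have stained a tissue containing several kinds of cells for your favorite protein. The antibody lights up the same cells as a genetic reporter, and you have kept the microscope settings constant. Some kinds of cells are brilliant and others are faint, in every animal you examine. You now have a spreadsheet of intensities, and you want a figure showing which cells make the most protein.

What have your controls established? They tell you which cells are positive. Yet two antibodies can agree on that and still disagree about which cells are bright. Unequal masking of epitopes is one possible reason, although the evidence is limited and mostly qualitative. A bias tied to cell type comes back in every animal and can scramble even ranks. A Cre reporter cannot settle the matter, because its brightness reflects a separate promoter.

So, before drawing that figure, stain the same cells with a second antibody from another host, preferably against another epitope. Titrate both, test each alone for competition, and swap the dyes. Outline cells with an independent marker and subtract background. For clearly positive cells, divide each signal by its field median and take log2 of the ratio between the two. Compare this number across cell types, with animals as your replicates. One unit of separation is a twofold disagreement.

Then draw your figure once per antibody. Believe the effects that both show and that dwarf their disagreement. For everything else, describe labeling intensity until you have independent evidence of abundance.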